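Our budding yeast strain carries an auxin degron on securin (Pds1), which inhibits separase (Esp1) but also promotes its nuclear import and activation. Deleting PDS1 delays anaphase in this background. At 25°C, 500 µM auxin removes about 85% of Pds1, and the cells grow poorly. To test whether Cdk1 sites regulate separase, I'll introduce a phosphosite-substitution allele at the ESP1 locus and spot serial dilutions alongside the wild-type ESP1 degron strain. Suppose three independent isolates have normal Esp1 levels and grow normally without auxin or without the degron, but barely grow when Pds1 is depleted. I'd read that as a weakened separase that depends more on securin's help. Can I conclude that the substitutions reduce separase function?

The proposed result is a synthetic growth defect between the substitutions and Pds1 depletion. Three independent isolates make a stray mutation unlikely, normal Esp1 levels argue against instability, and normal growth without auxin shows that the allele tolerates the degron tag. Provided the mutants grow clearly worse than the already sick control, the interaction is credible.

Its direction depends on which of securin's roles becomes limiting. A weakened separase could need more help with import and activation, so depletion would leave too little activity to cleave cohesin on time. However, an overactive or more easily activated separase could need more inhibition. A full supply of Pds1 would restrain it, whereas the remaining 15% might not, allowing premature cohesin cleavage and chromosome missegregation. Both alleles would give normal protein levels, normal growth with Pds1 present and very poor growth on auxin.

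The anaphase delay after PDS1 deletion might seem to favour weakness, but it describes wild-type separase with no securin. Residual Pds1 could supply enough activation while providing too little inhibition, and the substitutions could themselves reduce the need for activation. Nor does the control's poor growth settle the matter, because colony size does not reveal whether anaphase came early or late.

The explanations do predict different timing. Weakened separase should delay or prevent sister separation relative to the depleted control, whereas overactive separase should advance it.

The spotting would therefore show that the substitutions increase dependence on Pds1, but not that they reduce separase function. To establish the direction, release both degron strains from G1 into auxin at 25°C and time the separation of a marked sister locus relative to budding.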